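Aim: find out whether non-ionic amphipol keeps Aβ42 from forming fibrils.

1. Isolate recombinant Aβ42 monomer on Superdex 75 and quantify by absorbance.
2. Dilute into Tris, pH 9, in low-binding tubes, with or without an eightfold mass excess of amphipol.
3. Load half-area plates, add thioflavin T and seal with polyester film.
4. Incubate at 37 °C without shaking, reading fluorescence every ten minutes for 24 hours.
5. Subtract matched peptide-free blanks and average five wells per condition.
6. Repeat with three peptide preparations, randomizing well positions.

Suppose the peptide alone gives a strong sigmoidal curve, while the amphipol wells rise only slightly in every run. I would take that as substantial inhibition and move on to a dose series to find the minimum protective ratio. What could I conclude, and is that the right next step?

Thioflavin T reports dye bound to fibrils, so I need to ask whether amphipol could lower the signal while fibrils still form. Amphipols assemble into particles with hydrophobic interiors and cling to hydrophobic protein surfaces. At an eightfold mass excess, the polymer could take up dye or coat the fibril grooves where it binds. Being non-ionic removes the obvious electrostatic attraction to the cationic dye, but leaves both hydrophobic routes open.

The peptide-free blanks correct for fluorescence from amphipol and dye together, but they contain no fibrils and cannot reveal a loss of fibril signal. The slight rise could therefore represent a few fibrils or many poorly reported ones. Repeating the experiment would reproduce either outcome. A dose series would not separate them either, because masking should also increase with polymer concentration, giving a convincing but possibly false protective ratio.

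Other worries seem smaller. A pH of 9 slows aggregation and can gradually degrade thioflavin T, but the strong control curve shows that both peptide and dye work under these conditions. Size exclusion limits pre-existing seeds, while sealing and randomization address evaporation and position effects. Real inhibition is plausible, since amphipol could capture the peptide's hydrophobic region. Even then, it might stabilize oligomers or merely delay fibrils beyond 24 hours, so I would not infer that the peptide remains monomeric.

For now, I would conclude only that amphipol suppresses the fluorescence rise, and I would make two checks before the dose series. First, I would add amphipol at the same ratio to preformed fibrils with dye, following the signal against a buffer addition. A prompt drop would suggest interference. Second, I would examine endpoint samples from both conditions, without prior centrifugation, by negative-stain electron microscopy. If the signal survives and fibrils are scarce with amphipol, I would proceed to the titration. I am unsure whether masking actually occurs, but confident that fluorescence alone leaves a real risk of overstating inhibition.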